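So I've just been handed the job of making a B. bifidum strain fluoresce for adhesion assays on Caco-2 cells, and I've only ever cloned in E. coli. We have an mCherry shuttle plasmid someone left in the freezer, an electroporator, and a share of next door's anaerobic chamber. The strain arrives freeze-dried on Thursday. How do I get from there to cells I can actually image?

I'd revive and bank the strain, then try the plasmid while setting up a dye as backup, because B. bifidum is often hard to transform.

- Before Thursday, sequence the plasmid to confirm a bifidobacterial replicon, promoter and usable marker. Pre-reduce MRS with 0.05% cysteine overnight.
- Make a fresh plasmid prep in dam/dcm-negative E. coli. Methylation from ordinary cloning strains or another Bifidobacterium may not protect it from your strain's restriction enzymes, and can be worse than none.
- Rehydrate the strain in the chamber, inoculate broth and a plate, and allow two to three days at 37 °C. Subculture and freeze in 20% glycerol at -80 °C.
- Harvest 50 mL at an OD600 near 0.5. Wash three times in ice-cold 0.5 M sucrose with 1 mM ammonium citrate, pH 6, and resuspend in 0.5 mL.
- Pulse 50 µL with 1 µg plasmid in a 2 mm cuvette at 2 to 2.5 kV, 25 µF and 200 ohms.
- Recover anaerobically for three hours, then select for three to five days, using 3 to 5 µg/mL if the marker is chloramphenicol. Include no-DNA and antibiotic-free controls.

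Confirm colonies by PCR. mCherry needs oxygen to mature, so give washed cells an hour or two in aerated PBS before imaging.

If transformation fails, stain with about 10 µM CFDA-SE for 30 minutes at 37 °C, which is enough for short assays. Start with 100 bacteria per Caco-2 cell for an hour in antibiotic-free medium, wash three times and image.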